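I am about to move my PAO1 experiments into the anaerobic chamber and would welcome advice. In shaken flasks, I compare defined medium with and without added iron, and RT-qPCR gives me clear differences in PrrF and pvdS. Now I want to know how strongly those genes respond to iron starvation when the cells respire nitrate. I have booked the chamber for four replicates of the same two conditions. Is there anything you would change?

I would change the starved condition. On nitrate, cells denied iron hardly divide and show little PrrF or pvdS induction, possibly because they have too little iron to mount a response. Adding the Fe(II)-binding protein calprotectin to complete medium allows both growth and strong induction.

Make one medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM each of copper and nickel, and 1 mM calcium, which the protein needs for tight binding. Give half the cultures 10 µM calprotectin heterodimer and the rest an equal volume of its buffer. Inoculate at OD600 0.05 from a metal-replete preculture, and extract RNA after roughly 8 hours at 37°C.

Success means continued growth with higher PrrF, feoB, and phuR. Neither slow growth nor low cellular iron establishes a response. Verify anaerobiosis by raised nirS against your shaken flasks, and follow znuA and mntH2 because calprotectin captures other metals too. Labs have had mixed outcomes, so try this beside your no-iron condition before committing all four replicates.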